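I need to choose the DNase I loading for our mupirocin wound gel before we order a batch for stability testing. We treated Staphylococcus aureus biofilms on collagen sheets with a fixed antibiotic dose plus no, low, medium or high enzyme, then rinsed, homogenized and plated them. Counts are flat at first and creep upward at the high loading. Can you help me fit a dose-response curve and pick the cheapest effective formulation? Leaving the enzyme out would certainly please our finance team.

Before fitting anything, make sure the homogenates from every loading are equally dispersed. Colonies equal viable cells divided by the mean number of viable cells per colony-forming particle. Staphylococcal clumps can withstand homogenization, and more DNase may leave smaller ones. Halving the cells per clump adds 0.3 log10 to a count, so your curve could rank the best gel last, however tight the replicates.

1. Repeat the experiment with blank gel (V), mupirocin alone (A), and both enzyme alone (E) and the combination (C) at each loading. Count the removed gel and rinses as well, so that detachment is not mistaken for death.

2. Put each homogenate under the microscope. If clumping varies, wash out the mupirocin, divide samples from all arms and gently sonicate one half. Use a duration at which counts level off and a dispersed control culture loses no viability. Verify that particle sizes agree, then plate both halves.

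3. From the routinely processed halves, calculate E − V in mean log10 counts at each loading. A rise points toward dispersal, although growth is also possible. No rise does not clear the enzyme, because rinsing can remove freed cells.

4. Calculate (C − A) − (E − V) with a confidence interval at each loading. Negative values favor added killing, provided dispersal inflates counts about equally with and without mupirocin. Neither this adjustment nor the sonication step is established for your gel, so check whether they agree.

5. Image the upper, middle and lowest biofilm layers, comparing cluster areas and free cells. Use TOTO-1 with SYTO 60 to confirm that the formulated enzyme removes extracellular DNA.

6. Fit your curve to C − A at matched dispersion, and choose the lowest loading that convincingly meets a reduction you specify beforehand.

If that curve is flat and its intervals exclude a worthwhile gain, omitting the enzyme is justified on killing grounds. Your present counts establish neither a benefit nor its absence, so hold the order.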